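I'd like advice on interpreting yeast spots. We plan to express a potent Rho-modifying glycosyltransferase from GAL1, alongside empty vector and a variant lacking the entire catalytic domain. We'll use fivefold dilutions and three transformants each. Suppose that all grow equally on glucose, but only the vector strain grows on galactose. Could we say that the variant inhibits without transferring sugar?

A supposedly disabled protein is being made in bulk, which invites the question of whether a little surviving activity is being multiplied into a large effect. That requires some catalytic machinery to survive. It is a real concern with NxN active-site substitutions, which can stop growth on galactose, probably through residual catalysis. For those, the useful comparison may be on glucose, where wild type can already inhibit.

Your variant, however, has no catalytic domain, so there is no weak transferase for induction to multiply. With everything growing normally on glucose, read the galactose plate as usual, against the vector after three to five days at 30°C. You could conclude that the remaining portion, when overexpressed, inhibits yeast without glycosyltransferase activity of its own.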